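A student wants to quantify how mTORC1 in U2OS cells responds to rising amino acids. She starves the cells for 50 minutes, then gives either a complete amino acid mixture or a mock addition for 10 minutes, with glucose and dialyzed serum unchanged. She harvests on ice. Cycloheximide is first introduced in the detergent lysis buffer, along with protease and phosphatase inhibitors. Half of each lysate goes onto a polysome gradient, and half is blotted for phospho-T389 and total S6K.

The calculation depends on what could change while the cells were alive. When living cells receive cycloheximide, they stop replacing NPRL2, part of the GATOR1 brake on mTORC1, so phosphorylation may rise for reasons besides amino acid buildup. Here the drug arrives only at lysis. It cannot have depleted NPRL2 during stimulation, and the ordinary comparison holds.

Let N be the amount of S6K in a lane and f the fraction phosphorylated at T389. Within the linear range of detection, the phospho band has intensity P = aNf, and the total band has intensity T = bN, where a and b are detection constants.

Dividing removes the amount loaded, giving R = P/T = (a/b)f.

Samples on the same blot share those constants, so R(fed)/R(mock) = f(fed)/f(mock).

She should therefore subtract background, calculate R for each lane, and divide the fed value by its matched mock value, provided the mock band is measurable. Summarized across independent repeats, this is the fold response to amino acids. No NPRL2 time course is needed.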